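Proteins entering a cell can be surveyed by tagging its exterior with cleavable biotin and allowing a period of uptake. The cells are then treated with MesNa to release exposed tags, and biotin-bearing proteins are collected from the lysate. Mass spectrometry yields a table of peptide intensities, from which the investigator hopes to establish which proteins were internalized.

Detection alone does not prove entry, because some surface tags survive. Their share of the signal is r(1 − f)/[f + r(1 − f)], where r is the fraction remaining on never-warmed, stripped cells and f is fractional uptake. Both vary between laboratories and must be measured. When contamination matters, incubate intact, stripped, quenched cells with cold streptavidin (25–50 µg/mL, 30 minutes), then wash thoroughly before lysis. Evidence for masking is limited, so verify that it removes surface signal and spares internal signal. Finally, subtract an identically processed never-warmed control from each peptide.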